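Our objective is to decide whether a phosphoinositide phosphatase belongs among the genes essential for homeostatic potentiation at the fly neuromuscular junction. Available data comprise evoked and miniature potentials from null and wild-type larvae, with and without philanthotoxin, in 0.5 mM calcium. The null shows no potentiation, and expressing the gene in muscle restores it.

Classification will await voltage-clamp recordings of all four groups at 1.5 mM calcium with magnesium unchanged, because even a total, muscle-derived defect can disappear at physiological calcium. Within each genotype, we will test whether toxin raises quantal content (mean evoked amplitude divided by mean miniature amplitude). Additional larvae will be incubated at 0.3 mM and recorded immediately at 1.5 mM. Full compensation there will support normal induction with calcium-dependent expression. Only failure at both concentrations, alongside compensating controls, will earn the label "required", and that label will not specify induction.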